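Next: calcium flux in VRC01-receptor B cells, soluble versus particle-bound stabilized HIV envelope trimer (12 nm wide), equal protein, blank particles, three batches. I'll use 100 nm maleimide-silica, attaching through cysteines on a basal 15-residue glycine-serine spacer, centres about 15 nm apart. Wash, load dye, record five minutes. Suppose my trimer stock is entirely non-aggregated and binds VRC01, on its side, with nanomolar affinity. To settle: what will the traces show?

Calcium flux depends on clustering B cell receptors. A soluble trimer offers at most three VRC01 sites, and my stock has no aggregates to add valency. A 100 nm particle has about 31,000 nm² of surface, so at 15 nm spacing it carries roughly 150 trimers.

VRC01 binds from the side, so could packing hide its site? The nominal gap is only 3 nm, against a Fab roughly 4–5 nm across. But the trimers stand out from a curved surface. About 10 nm above the silica, their centres are roughly 18 nm apart, leaving about 6 nm, and the flexible spacers let them tilt further. Tethering at the base also puts little strain on the fold. Some sites will be shielded, but crowding would have to hide nearly all of them to remove the advantage. Even a tenth of roughly 450 sites leaves dozens per particle, and with nanomolar affinity, those facing the cell should bind and hold several receptors together.

Equal protein means far fewer particles than free trimers, but each bound particle makes a much better signalling cluster.

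I expect particle-bound trimer to give a clear calcium rise within roughly the first minute or two, peaking and then declining towards a raised plateau, in all three batches. Soluble trimer should give a smaller response, possibly barely above baseline, and blank particles should stay flat.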